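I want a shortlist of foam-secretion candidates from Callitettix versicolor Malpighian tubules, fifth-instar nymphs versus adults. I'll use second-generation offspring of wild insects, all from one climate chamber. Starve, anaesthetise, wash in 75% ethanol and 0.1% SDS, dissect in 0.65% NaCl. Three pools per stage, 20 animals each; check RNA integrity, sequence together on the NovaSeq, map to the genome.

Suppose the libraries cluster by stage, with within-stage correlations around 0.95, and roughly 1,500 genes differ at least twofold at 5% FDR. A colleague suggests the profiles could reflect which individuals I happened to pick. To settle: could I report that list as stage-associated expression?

If this list turned out to be wrong despite intact RNA and clean clustering, the likeliest cause would be something shared by all three pools of one stage. Your colleague's explanation fits that poorly. Each stage is represented by 60 animals from a common rearing environment, and pooling 20 cuts individual variation roughly four- to fivefold if they contribute similar amounts of RNA. An unusual animal could distort one pool, but would hardly shift 1,500 genes consistently across three. You would need a systematic imbalance, such as nymphs from one family and adults from another, which drawing both stages from across the colony prevents.

The step your checks see least well is dissection. If fat body or gut clung more readily to the tubules at one stage, the contamination would replicate nicely and look like differential expression. A little carryover could add some highly tissue-specific transcripts, but it would take substantial contamination to explain most of the list, and tubules are distinct enough to make that unlikely. Look for fat body, gut and gonad transcripts among your top hits before choosing candidates.

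So yes, you could report that list as stage-associated expression in Malpighian tubules under your rearing and starvation conditions. For the shortlist, favour abundant, nymph-enriched genes with plausible secretory, transport or biosynthetic roles. They remain candidates for foam secretion, since the stages also differ in other aspects of physiology, but chance selection of individuals is no good reason to withhold the result.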